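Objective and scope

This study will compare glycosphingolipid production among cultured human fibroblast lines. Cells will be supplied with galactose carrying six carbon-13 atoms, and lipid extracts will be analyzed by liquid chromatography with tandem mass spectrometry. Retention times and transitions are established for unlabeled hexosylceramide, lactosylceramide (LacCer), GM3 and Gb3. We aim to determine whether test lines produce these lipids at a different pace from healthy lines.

Culture conditions. Glucose will remain at 25 mM throughout. Tracer dilution would predict better labeling with less glucose, yet low-glucose and glucose-free DMEM are both reported to perform much worse. An intermediate level is therefore no safe compromise. One untested explanation is that fibroblasts burn galactose poorly and need glucose to power and supply lipid synthesis.

Sample collection. About 100,000 cells will be placed in each well of 12-well plates. On the following day, unstarved cultures will receive fresh regular medium with 2.5 mM ¹³C₆-galactose. Wells will be harvested at 7, 14, 24 and 38 hours, and portions containing 30–50 µg of protein will be extracted with internal standards.

Acquisition. Singly charged precursors will be set to unlabeled m/z + 6.02 × n, where n is the number of labeled hexoses. We will use n = 1 for hexosylceramide, 1 and 2 for LacCer and GM3, and 1 through 3 for Gb3. Because UDP-galactose passes its label into UDP-glucose, doubly labeled molecules should make up roughly 70% or more of labeled LacCer and GM3, despite the glucose excess. Amino sugars acquire little label and will have low priority.

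Analysis. Labeled forms will be totaled for each lipid and normalized to protein. Flow through LacCer synthase will be assessed from labeled LacCer together with its products, GM3 and Gb3. Test lines will be compared with several healthy lines at matching times to allow for normal variation.

Quality control. Labeled product must increase over time, with M+12 the leading labeled form of LacCer and GM3. Apparent defects will be verified by pulsing with ³H-sphingosine for one to two hours.

Limitations. Precursor enrichment will not be measured, so results will describe relative incorporation. The medium choice rests on sparse evidence and is not a proven optimum. Before any glucose reduction, we will pilot 0, 5 and 25 mM for 24 hours at constant tracer, comparing labeled fraction and labeled amount per milligram of protein in undiluted extracts.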